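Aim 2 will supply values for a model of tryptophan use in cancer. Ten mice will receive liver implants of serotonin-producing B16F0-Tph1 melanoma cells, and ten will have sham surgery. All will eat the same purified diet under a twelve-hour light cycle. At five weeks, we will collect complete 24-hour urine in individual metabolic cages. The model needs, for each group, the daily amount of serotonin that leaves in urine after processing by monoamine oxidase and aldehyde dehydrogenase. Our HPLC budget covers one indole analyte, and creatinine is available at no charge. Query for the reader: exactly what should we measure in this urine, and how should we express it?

The enzymes specified settle the candidate analyte. Monoamine oxidase converts serotonin to an aldehyde, which aldehyde dehydrogenase oxidises to 5-hydroxyindoleacetic acid (5-HIAA). Serotonin also leaves unchanged, as direct conjugates, or after reduction of the aldehyde to 5-hydroxytryptophol. Omitting those would understate total turnover, but they fall outside the quantity requested and have no claim on the single assay.

The next issue is whether something other than tumour serotonin could separate the groups. Dietary serotonin and daily rhythms are the usual suspects, and the shared purified diet, fixed light cycle and full-day collection deal with both. The gut supplies background 5-HIAA in all animals, which the sham group estimates. Since the model wants each group's output, that background belongs in the values and should not be subtracted. Nor does the liver site conceal the signal, because 5-HIAA formed there still reaches the urine. Melanomas can release pigment-related indoles, but these are chemically distinct, and separating them is ordinary HPLC practice.

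The denominator is where an artefact could readily enter. Five weeks of hepatic tumour growth may reduce muscle mass and creatinine excretion, raising a 5-HIAA-to-creatinine ratio with no change in 5-HIAA output. The ratio is useful for correcting dilution in spot samples, but complete timed collections already account for dilution through their volume. It would also give the model the wrong units. That creatinine is free is no reason to divide by it, and scaling to body weight would similarly mix tumour mass and wasting into the result.

Measure 5-HIAA by HPLC and multiply its concentration by each mouse's complete 24-hour urine volume. Report nanomoles per mouse per 24 hours, with the mean and standard deviation for each group, without creatinine normalisation. I am confident this matches the quantity the model requires.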